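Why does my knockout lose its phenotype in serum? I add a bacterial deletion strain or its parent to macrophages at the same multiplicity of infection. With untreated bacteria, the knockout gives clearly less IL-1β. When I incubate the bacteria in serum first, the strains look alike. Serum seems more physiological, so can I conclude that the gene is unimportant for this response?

This pattern can arise when serum opsonization makes macrophages swallow extra mutant bacteria, offsetting their weaker stimulation. It can also arise through altered signaling, since opsonization sometimes lowers IL-1β. Cytokine readings alone cannot separate these explanations, so the gene's role remains open.

Repeat all four conditions together, plating the inocula and checking growth in the medium. Centrifuge briefly, allow half an hour for ingestion, and give an hour of antibiotics effective against both strains. Wash, lyse, and plate. Recovered colony counts divided by input counts, times 100, give percent uptake. Confirm this with differential staining of internal and external bacteria, and follow survival and IL-1β together in parallel wells kept in antibiotics.

Most importantly, test whether ingestion drives release. Either add cytochalasin D to each condition, verifying the block in both strains, or vary the inocula until intracellular loads match. Excess internal mutant suggests masking if blocking reduces IL-1β or matching restores the deficit. If a working block leaves release untouched, look for another explanation.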